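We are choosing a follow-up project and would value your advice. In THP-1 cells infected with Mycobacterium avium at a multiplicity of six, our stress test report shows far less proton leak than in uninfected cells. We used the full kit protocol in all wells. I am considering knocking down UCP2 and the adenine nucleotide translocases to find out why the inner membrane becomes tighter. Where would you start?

I would establish that leak really falls before ordering any knockdown reagents. Leak is a small difference between two readings, so a modest background error can erase it. Your background was read after FCCP and then rotenone/antimycin A, which can provoke extra oxygen use in heavily infected macrophages. It can even overtake the resting rate, sending both leak and basal respiration below zero.

First, set up one plate with infected and uninfected cells, at least twelve wells each. Give half of each group the full protocol. Give the remainder oligomycin, vehicle and rotenone/antimycin A on the same schedule.

Next, take each group's background from its vehicle wells, as the mean of their lowest normalized rates after the last injection. Leak equals the lowest oligomycin rate minus this background. It should be positive and smaller than basal respiration, which is the final resting rate minus the same background.

Then decide. The artifact has had little testing across infections, so see whether FCCP actually raises your endpoint. Pursue the knockdowns only if corrected leak remains lower with infection.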